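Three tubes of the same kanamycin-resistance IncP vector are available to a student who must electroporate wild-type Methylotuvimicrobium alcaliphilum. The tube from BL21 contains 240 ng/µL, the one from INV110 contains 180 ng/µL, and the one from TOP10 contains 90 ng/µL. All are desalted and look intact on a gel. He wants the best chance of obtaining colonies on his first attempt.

**Which tube should he choose?** He should use the TOP10 DNA, which carries both Dam and Dcm methylation.

**Why pass over the more concentrated tubes?** BL21 lacks Dcm and INV110 lacks both methylases, so either may leave his plates bare. The evidence is sparse, and the BL21 advice follows from its genotype. Pulsing equal masses would check it.

**If the right DNA performs poorly, will conjugation fix it?** It may not, because the native plasmid may compete with IncP vectors however they enter. He should consider a cured recipient.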